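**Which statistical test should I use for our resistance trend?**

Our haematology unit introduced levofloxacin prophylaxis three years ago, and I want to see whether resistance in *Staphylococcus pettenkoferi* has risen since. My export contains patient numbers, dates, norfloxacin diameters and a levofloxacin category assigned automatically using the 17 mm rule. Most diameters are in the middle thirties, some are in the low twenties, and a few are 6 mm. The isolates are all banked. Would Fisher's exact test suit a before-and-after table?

**Best answer**

Get levofloxacin minimum inhibitory concentrations (MICs) for the isolates in the low twenties before you build that table. Your software counts them as non-resistant, but *S. pettenkoferi* centres on roughly 36 mm, and resistant isolates can land exactly where those readings are. If they became commoner after prophylaxis began, your export could hide the rise you are looking for.

Keep one isolate per patient and retrieve everything below about 30 mm. Include those that failed the screen, as norfloxacin resistance does not always extend to levofloxacin. Run broth microdilution and code MICs above 1 mg/L as resistant, applying EUCAST version 15 to both periods. Verify disagreements with a gradient strip, and overwrite the automatic category where they are confirmed. Mark suspect isolates you cannot test as undetermined, since diameter alone cannot settle them.

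The 30 mm figure rests on little evidence. Check it by also testing some larger-zone isolates and plotting MIC against diameter, then move it to your main cluster's lower boundary if needed.

Fisher's exact test is fine for the corrected counts. Show both proportions with confidence intervals and the number left undetermined.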